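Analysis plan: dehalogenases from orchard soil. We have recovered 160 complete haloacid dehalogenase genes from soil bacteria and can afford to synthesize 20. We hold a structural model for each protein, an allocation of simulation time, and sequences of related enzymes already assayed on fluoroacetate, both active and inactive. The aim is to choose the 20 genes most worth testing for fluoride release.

Candidates will be ranked by a classifier trained on whole protein sequences. Simulated halide-pocket compactness will exclude no candidate, because defluorinators and nondefluorinators overlap in that measure. They also share clades, and specificity depends partly on residues beyond the active site, notably the C-terminus.

1. We will align candidates and assayed enzymes with a structure-aware method, retain both termini, remove invariant columns, and one-hot encode the remainder.
2. We will fit a 1,000-tree random forest to the assay labels, tuning features per split, node size, and splitting rule by cross-validation.
3. We will evaluate repeated stratified 80/20 splits and also withhold entire clusters, since near-duplicates inflate accuracy. If neither the forest nor a nearest-homolog baseline predicts well, we will select for diversity.
4. Sixteen slots will go to diverse high scorers, preferably above about 0.8, and four will sample lower probabilities.

This ranking has had little prospective validation. Every pick will therefore be assayed on fluoroacetate, with chloroacetate alongside to reveal enzymes that only dechlorinate. Hits will be confirmed with purified protein and ion chromatography before retraining.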